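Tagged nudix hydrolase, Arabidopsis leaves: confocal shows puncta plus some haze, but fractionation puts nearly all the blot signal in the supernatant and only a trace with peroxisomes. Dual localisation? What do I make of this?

My best bet is a peroxisomal protein that leaked during the prep, so I wouldn't claim dual localisation yet. Blot equal proportions of total, supernatant and pellet for your tag and catalase, then consider these explanations in order:

1. The peroxisomes broke. If catalase is also mostly soluble, repeat with fresh leaves, gentle chopping and cold isotonic buffer. Small matrix proteins can escape more readily than catalase, so a fluorescent PTS1 marker is an even better comparison.
2. The tag is being clipped off. A soluble band near 27 kDa for a GFP-type tag would explain the haze too. Check leaves extracted directly into hot SDS buffer, and change the linker if it appears there.
3. Import is incomplete. Strong expression can saturate it, and a C-terminal tag masks a PTS1. Try a weaker line or move the tag away from the signal.
4. There is a real cytosolic pool. Faint haze can outweigh bright puncta because the cytosol's volume is so much larger.

Also confirm that the puncta overlap a peroxisomal marker, and image untransformed leaves at identical settings to exclude autofluorescence. I'd believe dual localisation if full-length protein stays soluble while the marker pellets, and the haze persists at native expression. If the preps stay leaky, rely on the imaging.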